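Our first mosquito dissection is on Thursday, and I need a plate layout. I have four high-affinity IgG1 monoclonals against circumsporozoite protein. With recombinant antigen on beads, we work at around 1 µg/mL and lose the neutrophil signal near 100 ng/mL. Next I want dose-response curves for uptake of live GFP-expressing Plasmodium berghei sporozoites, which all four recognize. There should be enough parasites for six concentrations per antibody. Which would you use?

Start at 125 ng/mL and dilute fivefold to 25, 5, 1, 0.2 and 0.04 ng/mL, with antibody-free wells alongside. Although most of these doses would look inactive on beads, live sporozoites can be taken up efficiently at a tenth of the bead threshold or less. Copying your bead doses risks four flat curves, with direct killing complicating the highest wells. The true midpoint is not well established, so let Thursday guide you. Move lower if uptake is high throughout, or extend upward with viability checks if it is still climbing.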